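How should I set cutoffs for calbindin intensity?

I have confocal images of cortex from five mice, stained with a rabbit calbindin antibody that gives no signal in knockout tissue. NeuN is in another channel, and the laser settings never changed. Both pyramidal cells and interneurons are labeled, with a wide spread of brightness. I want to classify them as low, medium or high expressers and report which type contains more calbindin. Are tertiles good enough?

Best answer: Tertiles inherit whatever order your antibody gives the cells, so confirm that order first. The knockout establishes specificity. However, fixation or binding partners could hide the epitope more in one neuron type, making it look low in every mouse.

Co-stain sections from several mice with a calbindin antibody from another host, ideally against another epitope. Titrate both, check for competition using single-antibody controls, and swap fluorophores. Measure background-subtracted means, A and B, within NeuN masks. For clearly positive cells, calculate d = log2(A/median A) − log2(B/median B), using each field's medians. Plot d against cell type and soma size, with mice as replicates for confidence intervals. A gap of one unit between types means twofold disagreement.

Now make tertiles with each antibody and cross-tabulate them. Accept a difference between types if both antibodies give the same direction and their disagreement is small beside it. If they conflict, don't average them. Seek independent evidence, such as mass spectrometry of sorted cells. Evidence on how often this happens is thin, so check your own pair.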